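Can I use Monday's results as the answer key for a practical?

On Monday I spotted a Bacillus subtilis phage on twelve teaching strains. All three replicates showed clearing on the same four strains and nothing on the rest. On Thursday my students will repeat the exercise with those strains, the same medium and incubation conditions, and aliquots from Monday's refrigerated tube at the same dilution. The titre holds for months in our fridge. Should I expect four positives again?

Spot patterns belong to a phage stock, reflecting both its genome and the strain that produced it. Trouble arises when someone regrows a phage on a different host and expects the old pattern. The number of inhibited strains can then change severalfold, even with no change in sequence.

Your students are drawing from the very tube you tested. There has been no further propagation, so Monday's result is the right prediction. Put those four strains in the key as positive and the other eight as negative. You have no need to prepare stocks on additional hosts or allow for a large shift.

Run the practical as planned, with fresh lawns and a buffer-only spot on each plate. Let the drops dry before moving the plates, and have students record zones as clear, turbid or absent. If one group disagrees with the key, check their labels, lawn quality and pipetting first. Word the answer as "inhibits four of twelve strains", since clearing alone does not demonstrate phage replication.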